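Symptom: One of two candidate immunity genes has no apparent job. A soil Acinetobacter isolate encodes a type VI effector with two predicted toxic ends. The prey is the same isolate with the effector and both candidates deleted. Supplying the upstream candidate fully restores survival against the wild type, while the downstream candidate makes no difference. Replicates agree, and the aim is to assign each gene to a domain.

Possible cause: The isolate may tolerate one domain without immunity, leaving its partner nothing to rescue. This is documented for very few effectors, and its frequency is unknown. Further self-competitions cannot exclude it.

Remedy: Map the pairs in a second species.

1. Check that each domain harms laboratory E. coli when expressed there. Export cell-wall enzymes to the periplasm, and include the secretion domain alone as a control.
2. Identify and delete every antibacterial effector in the attacker, since foreign prey would die from the others. Keep immunity and structural genes. Require continued Hcp secretion, with killing down to the secretion-deficient level.
3. Introduce empty vector, the full effector, or each single-toxin truncation with an intact secretion domain. Verify secretion and restored killing by the full effector.
4. Challenge both species carrying vector, either candidate, or both. Begin at four attackers per prey for four hours on agar, and compare log counts within species.

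Interpretation: A gene pairs with the truncation that it alone blocks. Prey susceptible to both ends should need both genes against the full effector. If a truncation kills neither species, try other prey or conditions.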